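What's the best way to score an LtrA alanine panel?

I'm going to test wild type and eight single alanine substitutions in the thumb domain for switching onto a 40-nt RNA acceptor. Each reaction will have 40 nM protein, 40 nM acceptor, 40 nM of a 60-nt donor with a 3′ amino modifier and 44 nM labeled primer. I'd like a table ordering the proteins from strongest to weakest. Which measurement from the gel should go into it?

The natural first attempt is to divide each mutant's 100-nt signal by the wild-type signal. Hold off until you know what is running there. LtrA can switch into the end or interior of another donor despite that modifier, giving acceptor-free cDNAs at roughly 90–110 nt. Their abundance is an open question, and you can't assume it is constant across mutants. A protein that uses the acceptor poorly might still produce a respectable band.

Pair each protein's reaction with an otherwise identical one lacking acceptor, and load the pair on the same gel. Signal at 100 nt in that partner lane cannot represent switching to your acceptor.

For any protein with appreciable signal there, cut out the band from the full reaction, amplify it, and sequence clones. Check the reads against the primer, acceptor and whole donor to distinguish the two kinds of junction.

Rank by intensity the proteins whose partner lanes are essentially empty. For the others, enter "no more than" the measured value, and withhold a rank until you have their sequences.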